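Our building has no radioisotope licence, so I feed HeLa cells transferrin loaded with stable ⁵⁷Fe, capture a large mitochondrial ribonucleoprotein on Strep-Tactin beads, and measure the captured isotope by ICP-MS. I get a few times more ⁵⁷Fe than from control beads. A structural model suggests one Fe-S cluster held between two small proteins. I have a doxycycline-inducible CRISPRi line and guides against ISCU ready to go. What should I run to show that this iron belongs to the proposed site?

Best answer: Order guides against the two small proteins. Silencing ISCU may well raise your reading even if the cluster is real. The cells act starved of iron, import more and store it in mitochondria, probably as aggregates that follow the beads. ICP-MS cannot distinguish that iron from cluster iron any better than a scintillation counter can.

Keep the tag on a subunit away from the site, and compare non-targeting guides with guides silencing both proposed ligand donors. For background, capture an unrelated mitochondrial protein carrying the same tag.

First measure lysate ⁵⁷Fe per milligram of protein, and proceed only if it is similar across conditions. Then divide captured ⁵⁷Fe by input protein. Specific binding should fall toward background when the donors are gone. Blot for bait and partners, since the particle may also have fallen apart. A drop supports specific iron binding, but cluster type needs spectroscopy or a structure.

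Experience with this artifact varies between labs, and cleaner purifications may escape it. Check yours by measuring lysate and control-bead iron after ISCU silencing.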